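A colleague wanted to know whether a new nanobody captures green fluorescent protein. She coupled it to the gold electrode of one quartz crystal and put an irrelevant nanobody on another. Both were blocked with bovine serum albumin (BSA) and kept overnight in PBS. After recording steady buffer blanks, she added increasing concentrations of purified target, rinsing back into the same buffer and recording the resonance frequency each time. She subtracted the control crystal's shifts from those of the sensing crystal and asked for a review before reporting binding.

Her subtraction is appropriate, and she can go ahead.

Nanobody-coated gold needs extra care when it is read by open-circuit potential or used to gate a transistor. Even after BSA blocking, a control's potential can shift on contact with proteins that then rinse away. Buffer blanks miss the shift, and subtraction transfers it into the result. Sensors with that problem are candidates for overnight conditioning of all electrodes at 4 °C in 10 nM lysozyme in 1× PBS.

Here, however, the recorded quantity is resonance frequency. With the buffer and temperature unchanged, it reports the load coupled to the crystal. Protein that has rinsed away adds no load, and electrode potential never enters her calculation. Any protein that stays on the control represents the nonspecific adsorption she means to subtract. There is no reason to add lysozyme.

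She should take each crystal's frequency change from its own baseline, subtract control from sensor, and plot the difference against concentration. A net frequency decrease that grows with concentration supports specific capture.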